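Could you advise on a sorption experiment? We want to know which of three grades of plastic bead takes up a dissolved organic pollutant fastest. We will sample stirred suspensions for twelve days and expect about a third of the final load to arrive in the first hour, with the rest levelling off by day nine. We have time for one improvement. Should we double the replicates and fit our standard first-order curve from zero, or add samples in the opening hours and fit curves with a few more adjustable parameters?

A third of the load in one hour, with the remainder taking days, points to two timescales. A single exponential from zero blends them, often giving a k about twice the slow-phase value and sometimes tenfold. The gap can differ between grades, and replication will not remove it. Take the second option.

1. Add early samples, keep the plateau samples, and hold solution depletion to 10% or less within the linear sorption range.
2. Fit your standard curve for reference.
3. Delete (0,0) and fit q = qe − (qe − q0)exp(−kt), with the intercept q0 free and qe the equilibrium load. Both changes are needed.
4. Whatever q0 turns out to be, also integrate dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from q(0) = 0, fitting the initial rate r0 and relaxation time τ alongside k and qe.
5. Compare early and late residuals, and try several starting values.

Keep the standard fit if neither refit changes k much or fits clearly better. Otherwise, report the fast and slow phases separately. Name a fastest grade only if it wins under both refits.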